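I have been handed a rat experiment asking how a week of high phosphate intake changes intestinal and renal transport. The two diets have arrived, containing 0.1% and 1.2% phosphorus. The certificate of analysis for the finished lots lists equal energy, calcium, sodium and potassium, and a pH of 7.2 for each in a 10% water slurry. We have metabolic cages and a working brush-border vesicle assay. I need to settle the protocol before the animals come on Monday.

My first thought is about how the phosphate got into the food. Adding only a dihydrogen salt makes the high-phosphate diet more acidic, and a sodium chloride control leaves that difference in place. I would then need a blend of monobasic and dibasic salts before crediting a rise in intestinal uptake to phosphate.

But these finished diets have the same pH, measured the same way, and their cations match. There is nothing to reformulate and no reason to add a third group. I will run the ordinary two-diet comparison.

1. I will randomise the rats and keep the certificate with the records, so that the report can describe both diets exactly.

2. Both groups will have the same feeding schedule and the same interval between feeding and sampling. I will avoid a long fast, which can erase plasma phosphate differences while transport differences persist.

3. I will weigh the food eaten and multiply by its phosphorus fraction, because the groups may not eat equal amounts.

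4. I will collect urine and blood for phosphate, including urine pH and blood bicarbonate in the routine panel to describe the animals' metabolic acid load.

5. I will confirm that high phosphate raises urinary phosphate and lowers renal vesicle uptake. That tells me the diets produced the expected adaptation.

6. I will measure jejunal uptake directly, since transporter abundance may not follow it, and compare the groups with the rat as the unit of analysis.

I expect lower jejunal uptake on high phosphate. However, the evidence from matched diets is limited and results vary between labs, so our own measurements must settle the direction. I will report the outcome as the response to dietary phosphate under this schedule, without extending it to paracellular absorption, which vesicles cannot measure. The diets can be used as delivered.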